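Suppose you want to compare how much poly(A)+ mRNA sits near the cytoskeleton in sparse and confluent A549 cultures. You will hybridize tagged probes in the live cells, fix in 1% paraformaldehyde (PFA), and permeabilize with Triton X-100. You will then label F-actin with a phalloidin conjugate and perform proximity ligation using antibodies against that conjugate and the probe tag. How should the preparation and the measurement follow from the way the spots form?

The filament here is detected through phalloidin. A spot forms only when two antibodies sit close enough for their attached DNA strands to template a circle, which is ligated and amplified. One antibody needs the probe tag, and the other needs phalloidin bound to actin. It follows that any usable fixative has to preserve phalloidin binding.

Fixation does cost signal when the partner is vimentin. For live-probed poly(A)+ mRNA in A549 cells, 1% PFA and Triton then yield fewer spots than methanol and acetone, despite similar staining. Methanol, however, disrupts phalloidin binding, so using it here would take away one half of the detection pair.

The number of spots also depends on how much probe a cell contains. Count them throughout each cell's image stack and divide by its probe volume to obtain a relative measure. Untagged probes and depolymerized actin should each leave almost no spots.

Proceed as planned for both sparse and confluent cultures, with 1% PFA in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes.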